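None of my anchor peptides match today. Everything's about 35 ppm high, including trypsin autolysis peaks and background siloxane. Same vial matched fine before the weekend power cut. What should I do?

Recalibrate the mass spectrometer. The same 35 ppm error on siloxane, trypsin peaks and your peptides means the mass axis has shifted, almost certainly following the power cut. Nothing here suggests a problem with your sample.

First check that the vacuum and temperatures, including room air conditioning and any chiller, are normal and steady, and that the correct tune and calibration files loaded. Allow several hours with the electronics on, or overnight if it went cold. If it vented, follow the manufacturer's pump-down and bakeout procedure.

Calibrate with fresh solution in the polarity you use, then check that siloxane at m/z 445.1200 is within your usual tolerance. Reinject the same vial and check again after an hour or two. Confirm that any lock mass is being found, since 35 ppm may have put it outside the search window.

Today's runs are probably recoverable. If the error is uniform across the mass range, divide the observed m/z values by 1.000035, or recalibrate in software against the background ions, then search at your normal tolerance. Check whether the fragment masses need correcting too.

If the error creeps back, let the instrument settle longer and recalibrate. Call the engineer if calibration repeatedly fails, the vacuum won't recover or it is still drifting after a day.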